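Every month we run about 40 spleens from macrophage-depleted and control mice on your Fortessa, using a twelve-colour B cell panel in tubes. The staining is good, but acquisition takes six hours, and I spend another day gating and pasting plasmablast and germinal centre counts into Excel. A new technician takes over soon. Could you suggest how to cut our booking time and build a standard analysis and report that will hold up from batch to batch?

I'd move to 96-well plates and the high-throughput sampler, if our Fortessa has one fitted, and record only the events you need. You currently average nine minutes per spleen, and two to three is realistic.

Stain 2 million cells per well, filter, resuspend in 200 µl with counting beads, and acquire 100 µl at 1 µl per second. That gives up to a million cells, or 1,000 events for a 0.1% population. Book two and a half hours including controls and washes. Without a sampler, tubes at the same concentration save nearly as much. Alternate the groups, and compare old and new methods once on split samples.

For consistency, use application settings linked to CS&T, titrate new antibody lots, and run fresh compensation controls. Include an aliquot of frozen immunised splenocytes each month to reveal drift, bearing in mind that plasmablasts freeze poorly.

Build one FlowJo template with mouse ID, group and batch as keywords, and export a single CSV from the Table Editor. An R Markdown script can then calculate cells per spleen, plot counts and frequencies, and flag low viability or bead counts. Excel Power Query works if nobody codes.

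If you use clodronate liposomes, they can shrink the whole B cell pool, making every subset's count look like failed priming. This varies between labs, so check by plotting total B cells per spleen, including CD19-low plasmablasts. If they fall, report that separately and compare subsets as percentages of B cells.

Have the technician run one batch alongside you from a written protocol, then reanalyse an old batch to check that your numbers agree.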